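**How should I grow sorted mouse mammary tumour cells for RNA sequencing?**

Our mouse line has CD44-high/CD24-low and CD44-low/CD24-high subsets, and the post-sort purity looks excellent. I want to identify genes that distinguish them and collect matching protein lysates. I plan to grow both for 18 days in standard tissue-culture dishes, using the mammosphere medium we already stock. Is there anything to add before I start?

A gene list from that quick route could understate the differences, because your "stem-like" sample may be partly epithelial by harvest. In ras-transformed human mammary cells, attachment in serum-free mammosphere medium lets the stem-like fraction produce CD44-low/CD24-high cells within two weeks. The sorted non-stem fraction dies, so any RNA salvaged from it could mainly reflect stress.

Those human fractions can both remain stable for around a month when attached in DMEM:F12 (1:1) supplemented with 10% foetal calf serum, EGF (10 ng/mL), insulin (10 µg/mL) and hydrocortisone (0.5 µg/mL). Make that your leading candidate.

Labs disagree even about human cells, so check that it transfers to your mouse line. Keep both subsets in each medium for 14 days, then examine survival, morphology and CD44/CD24 against the unsorted line. Expand in whichever maintains both, restaining weekly and on extraction day.

These markers may also mean something different in mice, so test repeated sphere formation before calling either subset stem-like.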